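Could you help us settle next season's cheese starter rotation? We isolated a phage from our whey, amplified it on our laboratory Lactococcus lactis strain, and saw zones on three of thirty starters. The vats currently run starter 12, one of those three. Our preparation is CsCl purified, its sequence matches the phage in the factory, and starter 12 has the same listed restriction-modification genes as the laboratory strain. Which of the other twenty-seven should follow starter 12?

Regrow the phage on starter 12 and repeat the screen before choosing anything. Your next culture will face particles made by that starter, and they could inhibit several times as many strains. Three positives could become twenty, or stay at three.

Your quality checks cannot decide between those outcomes. A host may leave methylation on phage DNA that survives the gradient and escapes routine sequencing, and shared genes need not be equally active.

I would organise the work this way:

1. Amplify one purified plaque on each of the two hosts, and adjust the stocks to equal titre.
2. Spot both on all thirty starters in triplicate, recording clear, turbid or absent zones.
3. Plate dilutions on your candidates. Divide each titre by the titre on starter 12 to obtain efficiency of plating, since concentrated drops can clear without replication.
4. Favour starters that resist both stocks, and challenge them with filtered factory whey.

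I cannot give you a dependable multiplier for lactococci, so regard all twenty-seven as unconfirmed until those plates are read.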